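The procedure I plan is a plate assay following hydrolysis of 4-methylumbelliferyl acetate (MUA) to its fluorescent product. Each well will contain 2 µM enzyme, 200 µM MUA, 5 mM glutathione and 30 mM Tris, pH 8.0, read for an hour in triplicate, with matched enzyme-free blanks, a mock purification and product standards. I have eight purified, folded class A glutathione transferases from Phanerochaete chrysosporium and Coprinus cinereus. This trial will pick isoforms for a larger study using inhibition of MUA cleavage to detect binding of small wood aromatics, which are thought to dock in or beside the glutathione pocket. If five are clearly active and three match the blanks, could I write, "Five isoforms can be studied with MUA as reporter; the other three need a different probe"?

If three isoforms cannot cleave MUA, they will match the blanks. The question is whether a usable enzyme could do the same under these conditions.

Misfolding is excluded by the stated facts, while the mock purification addresses contaminating esterases among the positives. Sensitivity looks adequate in principle, since ten turnovers would release 20 µM product, which is easily measured against standards.

Glutathione is harder to dismiss. It is natural to include it as a cosubstrate, but nothing stated shows that these enzymes need it to hydrolyse an ester. MUA is itself a small aromatic, and the proposed screen relies on it binding where the wood compounds do, in or beside the glutathione pocket. At 5 mM, glutathione is in 25-fold excess over MUA and would occupy about 98% of sites if its dissociation constant were 100 µM. It could therefore assist one isoform while blocking another. Its thiolate also attacks aryl esters at pH 8, consuming substrate and raising the background. Matched blanks measure that background, but cannot reveal activity that glutathione has suppressed.

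An incapable isoform and a glutathione-inhibited one would thus look alike, and the trial could discard enzymes whose activity is especially sensitive to occupation of the very pocket of interest. The five positives would stand as MUA-cleaving enzymes, although glutathione could also mask aromatic binding in their later screens.

I would not write the sentence on this design. Run all eight at zero, about 0.1 mM and 5 mM glutathione, with matched blanks at each level, and compare initial rates. Carry each active isoform forward at the lowest concentration giving a clear signal, and reserve "needs a different probe" for those inactive throughout.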